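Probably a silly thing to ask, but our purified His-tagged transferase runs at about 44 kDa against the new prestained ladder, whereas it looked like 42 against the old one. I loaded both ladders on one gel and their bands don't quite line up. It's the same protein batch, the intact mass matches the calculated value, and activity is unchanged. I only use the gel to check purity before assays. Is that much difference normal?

Yes, that's normal, and nothing here suggests a problem with your protein. The dyes on prestained markers alter their migration, so their labelled sizes are approximate and vary with manufacturer, lot and gel system. A 2 kDa difference is about 5%, well within what you'd expect from SDS-PAGE.

You've already done the deciding test by running both ladders on one gel, and the intact mass is a far better measure of size than either. Carry on with the new ladder for purity checks, and note that the protein runs at about 44 kDa against it so that nobody wonders about the shift later.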